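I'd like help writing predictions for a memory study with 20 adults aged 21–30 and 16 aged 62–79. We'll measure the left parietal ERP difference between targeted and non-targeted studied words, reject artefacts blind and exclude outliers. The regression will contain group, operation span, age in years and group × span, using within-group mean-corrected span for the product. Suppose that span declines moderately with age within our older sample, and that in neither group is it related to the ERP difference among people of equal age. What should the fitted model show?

Consider what each participant brings to the recording. A 78-year-old will tend to have a lower span than a 63-year-old and, as each word appears, may also recollect non-targets more readily. Under your supposition, though, two people of equal age and different spans have the same expected ERP difference. Any raw association with span therefore runs through age.

Could adjusting for age itself manufacture an interaction? The span terms are estimated from the variation left after accounting for age and group, so correlation between predictors costs precision without creating bias. A correlation of roughly 0.4 would widen the relevant standard error by about 10%. Centring span within groups for the product is also harmless, because the group term absorbs the shift.

A subtler risk is that you fit one age slope to both groups. If the ERP difference declines only among older adults, some unmodelled decline could attach to span. However, their wider age range supplies roughly three quarters of the within-group age variation, so the shared slope will mostly follow theirs. The remainder reaches span only through a moderate correlation, and would need a very steep decline to matter with 36 people.

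I would predict span and group × span coefficients near zero, with fairly wide intervals and essentially flat adjusted span slopes in both groups. If the ERP difference shrinks with age, older adults may show a positive raw correlation with span that disappears on adjustment. Any ageing effect will be carried by age and group, which overlap so strongly that neither need be individually significant.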